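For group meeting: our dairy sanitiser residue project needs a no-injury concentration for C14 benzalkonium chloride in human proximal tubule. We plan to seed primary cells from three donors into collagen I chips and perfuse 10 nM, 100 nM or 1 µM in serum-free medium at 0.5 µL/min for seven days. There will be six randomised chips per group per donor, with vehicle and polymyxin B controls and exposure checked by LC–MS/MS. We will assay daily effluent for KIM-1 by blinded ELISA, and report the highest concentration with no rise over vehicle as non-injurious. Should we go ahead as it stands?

Our claim will rest on a negative result, so we should ask how an injured tubule could look quiet. Loss of compound is the first possibility, since a cationic surfactant with a C14 tail sticks to tubing and chip surfaces. We already have LC–MS/MS to catch that, and can state the concentration actually delivered. Interference with the ELISA seems unlikely, because even 1 µM is under 0.4 µg/mL, far below ordinary detergent concentrations. Three donors limit generalisation, but six randomised chips per group are reasonable for this model.

The harder question is what KIM-1 represents here. It is a protein that surviving tubular cells must make and shed. Primary cells have already been through isolation and expansion, and often express it at baseline, leaving less room for induction. The effluent level also depends on how many cells remain and how well they synthesise protein. Benzalkonium is a lipophilic cation that can accumulate in mitochondria and inhibit respiration, and we will be supplying it continuously for a week without serum to bind it. Energy-starved or gradually detaching cells could therefore release the same amount of KIM-1 as vehicle controls, or less. Our rule would score either result as safe, and could even select 1 µM over a lower concentration that gave a rise.

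Daily sampling might catch an early burst, but slow injury need not produce one. Polymyxin B will show whether these cells can respond to polymyxin, which enters and damages them differently, so it cannot guarantee a response to our compound. We do not know that silent injury will occur, but it is credible enough at the top dose to undermine the number we intend to report.

We should go ahead with one addition, imaging the same chips on day seven for viable cell number and mitochondrial membrane potential. We will call a concentration non-injurious only if those measures and KIM-1 all stay near vehicle, there and at every lower dose.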